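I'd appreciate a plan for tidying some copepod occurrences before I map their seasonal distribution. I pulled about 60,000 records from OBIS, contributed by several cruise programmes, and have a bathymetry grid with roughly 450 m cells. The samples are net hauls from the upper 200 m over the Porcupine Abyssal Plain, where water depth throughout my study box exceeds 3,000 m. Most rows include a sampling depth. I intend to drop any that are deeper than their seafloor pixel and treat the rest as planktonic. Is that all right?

Yes, go ahead. That filter becomes costly in pooled shelf data, where many samples were taken at or near the bottom and modest errors can carry them beneath the grid. There it can discard around half of the records with depths and leave very few benthic ones, even though a coarse contour check rejects almost nothing. That is why those two checks are normally reported separately.

Your nets, however, stayed at least 2,800 m above the seabed. No ordinary error in haul depth or bathymetry could close that gap, so the simple filter is appropriate.

1. Confirm that sample and seafloor depths are both in metres and positive downward. Many grids store the seabed as negative elevation.
2. Extract the pixel value for each position. Every point should have one this far offshore, so a blank calls for a look at the coordinates or grid extent.
3. Mark rows without a sampling depth. They can stay in the seasonal maps, since you know they came from upper-ocean hauls, but omit them from anything resolved by depth.
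4. Subtract seafloor depth from sampling depth and drop rows with a positive result, logging their identifiers. Expect none or nearly none. Any that appear contradict the sampling design by kilometres and probably contain an entry or unit mistake.
5. Query any remaining depths greater than 200 m with the provider, treat the valid rows as planktonic, and make your maps.
6. State how many records you downloaded, how many lacked depths, and how many you removed.

Experience with this filter is uneven across datasets, so glance at the rejection count before saving. If it is more than a handful, check the sign convention and whether one contributor entered water depth in the sampling field. Otherwise, you need no tolerance band or further sensitivity analysis.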